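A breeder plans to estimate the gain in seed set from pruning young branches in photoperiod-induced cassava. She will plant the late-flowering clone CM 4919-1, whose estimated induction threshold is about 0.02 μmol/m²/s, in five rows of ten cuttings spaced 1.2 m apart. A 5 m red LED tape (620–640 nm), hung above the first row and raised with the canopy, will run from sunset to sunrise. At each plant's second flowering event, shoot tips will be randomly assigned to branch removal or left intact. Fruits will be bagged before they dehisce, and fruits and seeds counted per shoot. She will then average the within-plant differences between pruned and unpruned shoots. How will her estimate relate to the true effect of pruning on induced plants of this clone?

Randomising shoots within a plant makes both treatments share the same genotype, soil and position relative to the lamp, so those influences cancel in each difference. Bagging prevents seed loss from distorting the counts.

Could the distant rows be too dim to be induced? The last row is 4.8 m from the first, and its corners are roughly 6 m from a centred tape. A tape emitting very roughly 10 to 30 μmol/s would deliver some hundredths of a μmol/m²/s at that distance, so most plants should exceed the very low threshold, although shaded corners could be marginal. Even there, the consequence is small. A plant of this late clone that escapes induction is unlikely to reach a second flowering in time, so it contributes no pair. That reduces the sample without favouring either treatment, and the question concerns induced plants anyway.

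Her average should therefore be an approximately unbiased estimate of the per-shoot gain from pruning in induced CM 4919-1, with its uncertainty calculated using plants as the replicates.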